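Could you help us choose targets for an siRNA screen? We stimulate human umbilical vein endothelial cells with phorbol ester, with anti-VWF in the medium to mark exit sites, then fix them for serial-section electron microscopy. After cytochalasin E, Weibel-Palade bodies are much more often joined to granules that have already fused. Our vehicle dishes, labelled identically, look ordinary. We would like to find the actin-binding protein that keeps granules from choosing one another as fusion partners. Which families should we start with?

Hold off on the screen, because that protein may not exist. Cytochalasin alone leaves fused granules open for minutes with little change in cumulative fusion. The large rise comes when antibody also traps VWF, probably because retained cargo stalls clathrin-mediated retrieval. Antibody alone does little, so your vehicle dishes would look ordinary anyway. Your screen could simply select knockdowns that slow release.

1. Stimulate vehicle and cytochalasin dishes, each with and without antibody.
2. Fix, then label external VWF with antibody and 10 nm gold, without permeabilising.
3. In serial sections, score the fraction of fused granules clearly touching another granule. Contact is only a proxy for fusion.
4. Take treated minus vehicle without antibody as the drug's own effect. Subtract this from the same difference with antibody to obtain the interaction.

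If the increase needs antibody, drop the partner-selection screen. If it survives, check release and retrieval before choosing targets, and screen with labelling after fixation. The evidence comes from small experiments in one cell type, so let your own four arms decide.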